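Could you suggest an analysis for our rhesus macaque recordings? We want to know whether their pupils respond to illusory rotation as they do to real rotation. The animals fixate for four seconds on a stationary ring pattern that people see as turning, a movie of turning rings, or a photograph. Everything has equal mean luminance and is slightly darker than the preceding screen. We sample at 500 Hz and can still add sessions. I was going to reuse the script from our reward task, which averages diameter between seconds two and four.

The most important change is to start your window at image onset. Your script skips the period usually written off as light reflex, but in people, equally luminous categories can produce different responses from about 350-500 ms. Illusions can cause a brief constriction while movies cause dilation. If your monkeys dip and then recover, seconds two to four could show dilation to both and suggest a false resemblance.

Here is the plan I would follow.

1. Subtract each trial's prestimulus baseline and average over all four seconds. Make that the primary score for every category. The short shared response at the start will dilute differences only slightly.
2. Use pilot sessions to find where the category traces part. The human timings rest on little evidence and may not transfer to macaques. If you want to trim the shared response, cut only that far, without assuming the reflex has ended there.
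3. Fit diameter = a + b × time across the early separation. Start from 400-650 ms, adjust using the pilot, and then fix the interval. Compare b within each animal. A negative value reveals constriction even when the mean is near zero.
4. Specify secondary means for 0-2 and 2-4 seconds in advance, because a four-second average weakens a transient. Show the full traces, report whether omitting the first second alters your conclusion, and check plateaus against each animal's maximum diameter.
5. Add rings with the same colours and shapes, rearranged to abolish the illusion for human viewers. Match luminance and, as closely as possible, contrast and spatial frequency. Interleave them with the other stimuli and verify equally steady fixation.

With people, you would also collect motion ratings afterwards and compare those who did and did not see the same image move. Without a behavioural report from your animals, describe any dip as stimulus-specific and leave its perceptual origin open.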